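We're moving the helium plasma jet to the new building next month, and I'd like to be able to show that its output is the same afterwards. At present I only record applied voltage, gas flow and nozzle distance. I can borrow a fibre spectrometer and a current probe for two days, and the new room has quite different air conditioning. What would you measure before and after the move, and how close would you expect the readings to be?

I'd compare discharge power, the emission spectrum and one chemical measure of delivered dose. Humidity is the likeliest source of a real change, so start logging it and temperature in both rooms now. If possible, split the loan into one day before and one after.

These tolerances are working targets, and your own repeatability should set the final limits.

1. Record voltage and current waveforms and frequency over a fixed target, and calculate mean power from their product. Take a trace with the helium off to subtract displacement current, and keep the same probes and cables, since small phase errors matter. Aim for voltage within 3% and power within 10 to 15%.

2. Take dark-subtracted spectra covering OH at 309 nm, nitrogen at 337 nm, ionised nitrogen at 391 nm, helium at 706 nm and oxygen at 777 nm. Compare ratios to the helium line, since absolute counts depend heavily on alignment. Within 10 to 20% is good, with OH likely to move most.

3. Treat a fixed volume of pure water, say 1 mL for one, three and five minutes, in triplicate. Measure peroxide colorimetrically and nitrite by Griess assay, correcting for evaporation. Aim for production rates within 20%. Repeat on three days in each room, as this needs no borrowed equipment.

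4. Photograph the plume beside a ruler at fixed exposure, expecting its length to agree within about 10%, and check the flow with a bubble meter.

Build a rigid jig for the nozzle, fibre and target before the loan, then include at least three shutdowns and remounts in the baseline. Keep the helium grade, tubing and earthing the same, and purge and warm up for 30 minutes, purging longer after the move because opened lines collect water.

If readings shift, higher OH suggests damp lines, higher nitrogen suggests a leak or draught, and altered current suggests earthing or cabling. If the room itself is responsible, use a vented enclosure supplied with air at controlled humidity.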